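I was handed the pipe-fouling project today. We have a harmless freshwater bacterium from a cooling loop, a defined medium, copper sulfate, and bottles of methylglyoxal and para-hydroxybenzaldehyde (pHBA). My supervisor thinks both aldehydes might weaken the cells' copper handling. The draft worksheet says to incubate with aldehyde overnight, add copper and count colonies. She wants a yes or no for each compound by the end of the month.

Above all, I need to try each aldehyde on two schedules side by side: a day ahead of copper, and at the same moment as copper. The worksheet assumes that a head start can only help, but it can reverse the effect. In cultured tuberculosis bacteria, early methylglyoxal protects, although simultaneous methylglyoxal increases killing. With pHBA, early addition increases killing and simultaneous addition seems protective. Both appear to impair the same copper-binding protein, MymT, so even a common target would not justify a common timetable.

Those protective effects are thinly documented and unexplained. Methylglyoxal might induce defenses, but that is unproven. I can't assume that my isolate will follow either pattern.

First I'll find a dose of each aldehyde that leaves colony counts unchanged, along with a copper exposure that kills only part of the population. I'll bracket that copper dose in every run, because it tends to move.

On day −1, I'll wash and disperse the cells, fill all wells from one suspension, and dose only the pretreatment wells. On day 0, I'll add the copper series and immediately give the simultaneous wells freshly diluted aldehyde. Each schedule gets untreated, aldehyde-only and copper-only wells that have spent just as long in the medium.

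At the endpoint, I'll plate everything from undiluted to about 10⁻⁶. If I plated only for extra killing, protection could leave me with uncountable lawns.

For each schedule and copper level, I'll work out I = log10(combination / aldehyde only) − log10(copper only / untreated). Below zero is sensitization, and above zero is protection. Empty plates give me only a bound. I'll trust the sign once it repeats with independent cultures, with harmless aldehyde controls and countable copper controls.

My supervisor will get each answer with its timing attached, and I'll say no only after trying both schedules.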